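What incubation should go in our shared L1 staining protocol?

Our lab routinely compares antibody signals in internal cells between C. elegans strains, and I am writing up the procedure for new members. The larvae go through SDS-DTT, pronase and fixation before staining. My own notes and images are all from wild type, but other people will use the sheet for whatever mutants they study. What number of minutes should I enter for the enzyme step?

Write a stopping rule in that space: "Check 1–2 µL from each tube under the dissecting microscope every few minutes. When fragments and dust-like single cells start to increase, quench that tube with serum-containing L-15."

Strains without any known cuticle abnormality may be ready at 7 minutes or need 15–30. A single number risks leaving slow strains impermeable, which imitates signal loss, or breaking fast ones apart. That range reflects one lab's experience, so have users pilot each strain. If larvae survive 30 minutes intact, negative staining means the preparation failed.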